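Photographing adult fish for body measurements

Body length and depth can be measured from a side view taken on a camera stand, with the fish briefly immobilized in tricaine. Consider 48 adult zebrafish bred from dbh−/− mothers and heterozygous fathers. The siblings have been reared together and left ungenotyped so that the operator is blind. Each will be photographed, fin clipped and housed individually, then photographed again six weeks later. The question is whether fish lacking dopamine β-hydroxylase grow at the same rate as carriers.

A hurried analysis could report that the mutants fail to thrive, when the first photography session had itself removed them. Adult dbh homozygotes often die after the standard 0.16 mg/ml of tricaine, although they survive 0.08 mg/ml. In this cross they make up half the fish and cannot be picked out by eye. The entire group must therefore receive the lower concentration, beginning with the first animal. Waiting for signs of trouble sacrifices the fish being studied.

1. Calculate the stock volume as target concentration × bath volume ÷ stock concentration. A 500 ml bath at 0.08 mg/ml takes 10 ml of buffered 4 mg/ml stock and 490 ml of system water.
2. Set the focus, scale and labels beforehand to keep exposure brief.
3. Immerse a single fish. Wait for loss of balance and no response to a gentle tail pinch, with regular gill movement, then photograph and clip promptly.
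4. Accept a slower induction, and never top up the bath, since intermediate strengths have not been shown to be safe. Let a persistently responsive fish recover unclipped, and consult the veterinarian about an alternative.
5. Transfer the fish at once to fresh system water, flushing the gills if breathing weakens. Observe it until it swims normally, again later that day, and the following morning.
6. Genotype all animals, including any that die. Among N offspring of this cross, expect N/2 homozygotes with a standard deviation of √N/2, here 24 give or take three or four. Deaths clustered in mutants just after handling implicate the procedure.
7. Use the same bath strength for both genotypes at the second session, so that their treatment stays matched.

The half dose is a working value from a single laboratory, with no dose-response curve or known mechanism. Compare recovery times by genotype in your own stock, and do not assume that it covers prolonged imaging, longer surgery, larvae or other anesthetics.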